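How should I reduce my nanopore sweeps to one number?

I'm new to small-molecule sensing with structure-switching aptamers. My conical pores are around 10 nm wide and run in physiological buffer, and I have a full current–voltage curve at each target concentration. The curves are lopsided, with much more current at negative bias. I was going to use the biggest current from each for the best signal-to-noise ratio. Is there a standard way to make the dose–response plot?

Your curves come from ions passing through a charged DNA layer that nearly fills the tip, and binding alters that layer's thickness. A thinner layer has more concentrated charge, making the curve more lopsided. It probably also lets ions through less easily, shrinking both halves. On the big-current half, one effect roughly undoes the other. On the small-current half, they work together. Your biggest current may therefore carry almost no information about concentration.

Take the value near +0.5 V instead, subtract the target-free value, and divide by that target-free value. Plot this against concentration. It should go down if your aptamer contracts and up if it expands, on the order of 10%. You can't infer which from the target's charge. Let the data define the usable range, as the plateau may arrive well below the solution Kd.

This picture rests on a narrow set of sensors, so test it with your own sweeps. The negative half should barely trend, and log10(|I(+V)|/|I(−V)|) should shift in the same direction as your signal. A scrambled aptamer should do nothing.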